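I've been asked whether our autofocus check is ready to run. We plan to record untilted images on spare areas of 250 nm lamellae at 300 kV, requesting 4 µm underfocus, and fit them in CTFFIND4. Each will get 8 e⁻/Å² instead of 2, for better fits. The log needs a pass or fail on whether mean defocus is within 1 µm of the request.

We're spending electrons to improve a measurement summed through a slab, which makes me pause. Exposure reduces noise, but if different depths contribute patterns that are out of step, fine detail cancels anyway. That is probably why extra dose on lamellae raises the CTF confidence score while the fitted resolution stays put, tracking thickness instead.

It may well happen here. Could it turn a pass into a fail? A 250 nm slab spans only 0.125 µm either side of its mean defocus, and our tolerance is 1 µm. An error that large shows plainly in the inner Thon rings, which survive. Nothing in the log depends on the outer ones.

The plan is ready. I'll record at 8 e⁻/Å² on the lamellae as they are, and compare each fitted defocus with 4 µm.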